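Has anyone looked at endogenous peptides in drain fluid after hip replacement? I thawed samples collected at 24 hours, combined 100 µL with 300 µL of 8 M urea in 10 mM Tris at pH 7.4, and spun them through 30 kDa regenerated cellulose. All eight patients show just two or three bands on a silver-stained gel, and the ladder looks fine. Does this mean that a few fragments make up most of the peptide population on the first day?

You cannot tell yet, because your buffer has neither surfactant nor acid. Peptide-rich wound fluid can give just such a gel when filtered in plain urea.

Repeat one patient's preparation in three tubes. Make one exactly as before, one with RapiGest at a final 0.05%, and one with trifluoroacetic acid at a final 0.1%. Let them stand at room temperature for 30 minutes before loading the rinsed filters. Spin for 30 minutes at 14,000 g, follow with 100 µL of the same buffer, and combine the flow-throughs from each filter. Run about 22 µL per lane on a 10–20% Tricine gel, with 1 µL of raw fluid alongside.

If new bands appear, your original pattern reflected incomplete extraction. The additives probably loosen peptides from proteins or the membrane, though this is unproven, and the size of the gain needs checking in your fluid.

Sending the old filtrates for mass spectrometry will not restore the losses. Send the three new ones, and rank them by unique peptides, because protein totals can look alike when peptide yields differ.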